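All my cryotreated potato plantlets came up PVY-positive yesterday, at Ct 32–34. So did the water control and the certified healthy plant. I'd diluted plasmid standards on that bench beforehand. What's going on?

This is almost certainly contamination, most likely from your plasmid standards. Both negative controls gave the same late signal as the samples, so the run can't tell you whether the plantlets are clean. Keep them all.

Plasmid probably reached the water or master mix through pipettes, gloves or aerosols. Old PVY amplicon is the next suspect if anyone opens finished reactions nearby. For either, discard opened water, mix and working primers and probe. Treat the bench, racks and pipette exteriors with fresh 10% household bleach for ten minutes, then rinse. Ethanol won't destroy DNA.

Set up elsewhere with filter tips and pipettes that have never handled standards, and first run six to eight water controls. If any amplify, replace the primer and probe stocks. With SYBR Green, also check for a lower melting peak, which suggests primer dimers.

Once the blanks are clean, rerun your RNA with and without reverse transcriptase. PVY has no DNA stage, so a similar Ct in both means contaminating DNA is in the extracts. In that case, extract fresh leaves alongside an extraction blank. A signal only with reverse transcriptase suggests surviving virus.

From now on, dilute standards in another room and load them last, after capping the samples. Retest negative plants after two to three months in soil, since virus levels can rebound.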